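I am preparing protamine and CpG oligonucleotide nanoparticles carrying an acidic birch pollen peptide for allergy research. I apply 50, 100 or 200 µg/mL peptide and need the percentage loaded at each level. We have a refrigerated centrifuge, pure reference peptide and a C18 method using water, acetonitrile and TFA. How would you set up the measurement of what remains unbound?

Put the same protamine spike into your calibrants and your separated supernatants. Acidic peptides can carry over between injections when protamine is low or absent, and a harsher gradient may not stop them. Plain calibrants would then give too shallow a slope, making your loading look too low.

Clear the particles before spiking so that binding is undisturbed. Start with two spins of two hours at about 21,000 g and 4 °C, transferring the liquid between them. Prepare four or more calibrant levels independently in duplicate. Combine 190 µL of each calibrant or supernatant with 10 µL of 1.5 mg/mL protamine, and run the calibrants before and after the samples. Calculate percentage loading as 100 × (1 − unbound/applied), using pre-spike concentrations.

The resulting 75 µg/mL has only qualitative support from a single peptide, so test it. Follow your highest calibrant, both spiked and plain, with protamine-only blanks. Use more protamine if the spiked one still carries over or its area rises with further additions. Also make sure that nothing turns cloudy and that protamine elutes apart from your peptide.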